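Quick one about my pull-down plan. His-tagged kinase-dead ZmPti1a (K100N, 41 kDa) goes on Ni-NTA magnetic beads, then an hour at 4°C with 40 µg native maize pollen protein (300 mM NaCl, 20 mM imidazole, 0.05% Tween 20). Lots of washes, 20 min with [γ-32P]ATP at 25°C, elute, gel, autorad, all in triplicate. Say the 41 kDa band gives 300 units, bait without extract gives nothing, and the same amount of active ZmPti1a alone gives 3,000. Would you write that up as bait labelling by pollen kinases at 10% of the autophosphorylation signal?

I first ask where the phosphate could come from. Residual K100N activity or a contaminating kinase from the expression host would also label the bait without extract, and that lane is blank. The activity therefore depends on something from pollen that survives the washes.

Could the band be a pollen protein of the same size, particularly endogenous ZmPti1a labelling itself? At similar specific activity, I would need about a tenth as much of it as bait. Assuming roughly a microgram of bait, that means 100 ng retained, or 0.25% of the entire extract. A signalling kinase is more plausibly present at nanograms to tens of nanograms in that input, with only a fraction surviving washing. The abundant bait is much the likelier phosphate acceptor. If endogenous ZmPti1a phosphorylates the bait, that still counts as labelling by a pollen kinase.

I also wonder whether the kinase sticks to the beads rather than to the bait. The salt, imidazole, detergent and washes should keep that low, although a trace of enzyme can label a lot of substrate. That would matter for a claim of specific binding, for which I would want a lane with extract on bait-free beads, but it would not change the conclusion that the bait gets phosphorylated.

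So yes, I would write that kinase-dead ZmPti1a was phosphorylated by kinase activity retained from pollen extract, giving about 10% of the autophosphorylation signal from an equal amount of active ZmPti1a. That takes the 300 and 3,000 as background-subtracted readings from the same ATP mix and exposure, within the detector's linear range. I would keep your word "signal", because the ratio compares label incorporated in 20 minutes and does not give the fraction of bait modified or the relative activities of the enzymes.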